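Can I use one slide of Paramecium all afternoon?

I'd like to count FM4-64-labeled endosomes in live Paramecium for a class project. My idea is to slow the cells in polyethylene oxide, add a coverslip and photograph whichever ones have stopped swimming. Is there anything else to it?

Best answer: Look over the dye channel before accepting a cell, take pictures early and note the minutes since mounting. Similarly mounted Tetrahymena can develop apparent multivesicular phagosomes that collect FM4-64 and could be miscounted as endosomes. Qualitative observations indicate that more cells have them as slides age. In Paramecium this is only a risk, so compare an old slide with a fresh mount of the same labeled culture. If such structures stay rare, sample normally. If they build up only on the old slide, try changing slides sooner. Keep picking cells with few or none as your fallback, since it isn't proven to improve accuracy.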